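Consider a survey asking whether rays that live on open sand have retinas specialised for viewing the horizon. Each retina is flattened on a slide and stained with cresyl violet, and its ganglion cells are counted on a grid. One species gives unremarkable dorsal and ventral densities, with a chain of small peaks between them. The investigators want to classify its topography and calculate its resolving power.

The natural first move is to sample the chain more finely, but consider how a count arises. Observed density equals pD, where D is true density and p is the fraction of cells stained well enough to recognise. Extra sites only estimate pD more precisely.

Residual vitreous lowers p, and thick vitreous can adhere most along the central meridian, where a streak makes D greatest. Peripheral counts can therefore be correct while the streak dissolves into patches. Acuity scales with the square root of density, so if p falls to between a half and a third, acuity comes out roughly 30 to 40 percent low.

Counts alone cannot separate p from D, so inspect the tissue, comparing meridian with periphery. Strongly stained, scattered cells indicate low D, while faintness leaves D unknown. If faintness touches the likely streak, prepare another retina, removing the vitreous thoroughly without scraping the cells. This argument shows only that an artefact is possible. Peaks that persist across clean, evenly stained mounts should be accepted.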